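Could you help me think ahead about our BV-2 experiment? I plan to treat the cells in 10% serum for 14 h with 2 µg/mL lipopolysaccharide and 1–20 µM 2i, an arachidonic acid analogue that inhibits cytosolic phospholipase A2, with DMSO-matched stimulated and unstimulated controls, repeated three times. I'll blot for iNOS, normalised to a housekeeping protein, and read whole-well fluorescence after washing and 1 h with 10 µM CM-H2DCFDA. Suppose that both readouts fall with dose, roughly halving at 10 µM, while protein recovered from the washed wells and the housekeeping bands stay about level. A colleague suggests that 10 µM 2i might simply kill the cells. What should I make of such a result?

CM-H2DCFDA is taken up by cells, trapped after esterase cleavage and made fluorescent by oxidation. Whole-well signal therefore depends on both the number of intact cells and the oxidation in each. The iNOS blot works differently: because it is normalised to a housekeeping protein, it reports expression in the cells you recover, and simply having fewer cells would not lower the ratio.

For killing to explain a halving of fluorescence, roughly half the cells would have to be lost or leaky. Over 14 h, dying BV-2 cells generally detach or release their soluble contents, and washing removes that material. Death on that scale should therefore produce an obvious drop in recovered protein. Yours stays about level, as do the housekeeping bands. A small loss could go unnoticed, but it would be far too small to account for a twofold change. The fall in normalised iNOS also indicates a changed response in the cells that are present, and the matched controls account for DMSO.

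Your colleague's explanation therefore does not fit these results. Provided that lipopolysaccharide raises both readouts above the unstimulated controls, you can conclude that 2i dose-dependently reduces induced iNOS and cellular oxidant signal, by about half at 10 µM, without substantial cell loss. That is consistent with cytosolic phospholipase A2 contributing to the inflammatory response. Report the protein recovery alongside the two readouts so that readers can see this.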